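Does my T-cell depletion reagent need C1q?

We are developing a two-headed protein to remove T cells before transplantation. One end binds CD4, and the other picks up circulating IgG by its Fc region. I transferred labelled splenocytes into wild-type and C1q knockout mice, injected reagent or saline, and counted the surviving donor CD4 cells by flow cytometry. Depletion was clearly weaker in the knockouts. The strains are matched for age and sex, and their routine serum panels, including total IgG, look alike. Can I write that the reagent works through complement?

Your reagent borrows its IgG from the recipient, so the two strains may not have received the same effective treatment. Lifelong loss of an immune gene can alter the antibody pool, and poorer complexes would weaken depletion even if C1q did nothing at the target cell. That could explain your entire gap. Similar total IgG does not settle it, because equal amounts of different subclasses can support anything from no depletion to the full effect.

Give both strains the same IgG and see whether the gap survives.

1. Cross genotype with reagent or saline, with and without added IgG, making eight groups. If mice are scarce, keep the four supplemented groups.
2. Measure total IgG and subclasses in a pre-bleed.
3. Give every supplemented mouse, including saline controls, 1 mg of polyclonal human IgG from one batch, intraperitoneally, 24 hours before transfer. First confirm that your reagent binds it. Avoid monoclonals, which can cause fatal reactions on challenge.
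4. Transfer labelled cells from one donor pool, with CD4-negative cells as non-targets, and challenge four hours later.
5. Harvest at 72 hours and confirm serum IgG. Earlier counts can confuse slower depletion with less depletion.
6. Within each genotype and IgG condition, calculate depletion as 1 − (treated target recovery / mean saline recovery). Report the genotype gap with a confidence interval, and check that IgG alone removes no cells.

If the gap closes, write that C1q is not required under these conditions. That alone would not prove the knockouts' antibodies abnormal. If it persists, a direct role becomes more plausible. Check either reading in C3 knockouts and in wild-types acutely depleted of complement.

This regimen comes from limited work on protein A, so pilot the dose and timing for your reagent. Added IgG can also hide a modest contribution, so repeat with a submaximal reagent dose if that matters.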